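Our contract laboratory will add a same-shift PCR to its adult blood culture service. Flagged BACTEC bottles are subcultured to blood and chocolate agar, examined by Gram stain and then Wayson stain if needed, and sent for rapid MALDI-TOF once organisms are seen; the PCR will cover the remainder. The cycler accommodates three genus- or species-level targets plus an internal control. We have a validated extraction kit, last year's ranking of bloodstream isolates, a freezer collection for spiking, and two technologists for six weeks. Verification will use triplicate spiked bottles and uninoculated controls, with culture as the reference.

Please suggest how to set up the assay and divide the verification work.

The bottles reaching this PCR will be an unusual group. Anything visible on Gram or Wayson stain goes to MALDI-TOF, so the remainder have flagged with no organisms seen. E. coli, S. aureus and Klebsiella probably lead last year's ranking, but they are normally plentiful on a smear by the time they trigger the instrument. Giving them your three slots risks an assay that passes verification and almost never detects anything in service.

I would expect many of the remaining bottles to be false signals from high white cell counts or overfilling. True infections might include autolysed pneumococci, slender organisms such as Campylobacter or Helicobacter that escape both stains, and occasionally Mycoplasma. I cannot predict your mix. Several of these could also fail on routine subculture, leaving them underrepresented in the ranking and making a correct PCR result look false against culture. Bottles spiked with common isolates would reveal none of this.

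Inhibition by the bottle anticoagulant worries me less, since you have a validated extraction and an internal control added beforehand should expose failures. Background DNA in the medium is also less troublesome for specific targets than for broad-range PCR, and your uninoculated bottles check for it. Staffing looks adequate for spiking, although six weeks may supply very few eligible patient bottles.

Before ordering primers, have both technologists spend the first week reviewing last year's flagged, stain-negative bottles and their eventual diagnoses, and choose the targets from those. If nearly all were false signals, shelve the assay. Otherwise, have one person prepare coded triplicates in blood-containing bottles, including levels below smear visibility, while the other extracts and runs them blind during weeks two to five, alongside any eligible patient bottles. Keep week six for analysis, and resolve PCR-positive, culture-negative results by sequencing an independent locus before calling them false.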